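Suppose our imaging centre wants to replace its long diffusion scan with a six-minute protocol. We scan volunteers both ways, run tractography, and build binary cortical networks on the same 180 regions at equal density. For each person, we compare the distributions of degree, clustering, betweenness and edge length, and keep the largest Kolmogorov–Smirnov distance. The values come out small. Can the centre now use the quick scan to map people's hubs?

Saying yes today could approve a scan that puts hubs in the wrong regions. Imagine moving an edge to an empty position of similar length. If it is short, you probably break several triangles, so clustering shifts and the score jumps. If it is long, the score responds less, although such moves do more to relocate hubs. Our small values therefore vouch mostly for local structure.

So we measure the distant connections directly. Sort the full scan's edges into those below 30 mm, those from 30 to 90 mm, and those above 90 mm. In each group, divide the number both scans found by the number the full scan found. Count, too, what share of the quick scan's edges have no match. Then rank the regions by degree in both networks and correlate the ranks.

What counts as good? Two scans of one person should agree at least as well as full scans of two different people, processed identically. If long edges and degree ranks miss that mark, keep the longer protocol.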